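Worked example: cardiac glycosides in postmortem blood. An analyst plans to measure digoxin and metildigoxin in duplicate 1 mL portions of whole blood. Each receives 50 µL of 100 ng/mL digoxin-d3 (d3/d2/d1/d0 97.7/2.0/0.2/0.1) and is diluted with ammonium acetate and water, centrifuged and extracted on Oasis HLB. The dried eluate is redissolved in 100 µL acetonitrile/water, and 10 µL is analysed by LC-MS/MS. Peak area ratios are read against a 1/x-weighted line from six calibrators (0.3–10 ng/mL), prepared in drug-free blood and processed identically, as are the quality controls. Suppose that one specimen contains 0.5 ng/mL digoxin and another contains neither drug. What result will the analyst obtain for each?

My first question is how much ordinary digoxin arrives with the internal standard. Each 1 mL portion receives 5 ng of standard, of which 0.1% is unlabelled, equivalent to 0.005 ng/mL. That is 1% of the 0.5 ng/mL specimen and one sixtieth of the lowest calibrator. The unlabelled fraction would have to be about twelve times larger to reach even a fifth of that calibrator's signal. The d1 and d2 forms are heavier than digoxin and are largely excluded from its channel at unit resolution.

Moreover, every calibrator receives the same addition. The impurity therefore becomes part of the fitted intercept and is removed when a specimen is read against the line, so I don't expect even that 1% to survive as bias.

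I should also consider the reverse overlap, because digoxin's natural heavy isotopes put some signal three mass units higher, in the internal standard channel. For a molecule with 41 carbons, I estimate roughly 2–3% of the main signal. At 10 ng/mL against 5 ng/mL of standard, this inflates the denominator by about 5%, and at 0.5 ng/mL by only about 0.3%. The resulting curvature is slight, and the weighted fit should keep the error near 0.5 ng/mL to a few percent, within ordinary assay variation. Extraction losses and ion suppression are shared closely by digoxin and its labelled form, so the ratio holds through processing.

I expect the first specimen to read about 0.5 ng/mL digoxin, with no metildigoxin detected. The second will be reported as negative for both drugs. Any trace digoxin peak will match that in blank blood containing internal standard and calculate to approximately zero, far below the 0.3 ng/mL lowest calibrator.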